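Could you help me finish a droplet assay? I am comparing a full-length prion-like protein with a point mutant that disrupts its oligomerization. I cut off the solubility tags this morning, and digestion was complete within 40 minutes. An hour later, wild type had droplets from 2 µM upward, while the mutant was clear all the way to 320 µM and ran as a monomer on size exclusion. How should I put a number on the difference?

You cannot give a number yet, even a minimum fold change. A weakened prion-like protein can stay clear and monomeric for roughly 10–12 hours after cleavage and still condense at those same concentrations. For now, record the mutant's threshold as undetermined.

If your samples have been sealed since digestion began, keep them at constant temperature. Otherwise, remake both series and seal them at once against evaporation. Compare both proteins together after at least 12 hours. That duration is only a starting point, so look again at 24 hours, and keep waiting if more dilute wells have gained droplets.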